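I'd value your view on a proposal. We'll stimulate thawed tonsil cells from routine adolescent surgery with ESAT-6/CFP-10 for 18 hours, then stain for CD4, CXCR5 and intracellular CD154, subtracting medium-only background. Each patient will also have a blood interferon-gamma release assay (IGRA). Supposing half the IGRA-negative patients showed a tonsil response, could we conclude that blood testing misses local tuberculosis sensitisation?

You would be treating a new test's extra positives as cases that the established test missed. A less specific test gives that same pattern, particularly if its marker is already abundant, since subtraction removes neither counting noise nor non-specific activation by the stimulus.

In thawed blood cells stimulated overnight, CD154 alone can be positive in many IGRA-negative people without clearly rising upon conversion. Results vary by lab, and extending this to tonsil is only a suspicion, although tonsils are rich in activated T cells. The cause is unknown, and real IFN-γ-independent responses remain possible. But you could be announcing hidden sensitisation in people who have none.

You could therefore report only CD154 upregulation of unconfirmed specificity, which isn't even a lower bound on sensitisation. Add IFN-γ, TNF and IL-2 now, and base responder calls on CD4 cells producing any of them. Demand both a significant excess over the unstimulated counts, at a false discovery rate of 0.01 or below, and at least a threefold rise. Those thresholds come from blood, so check whether they separate tonsils from your IGRA-positive and IGRA-negative patients, and make the same comparison separately for CD154-only cells.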